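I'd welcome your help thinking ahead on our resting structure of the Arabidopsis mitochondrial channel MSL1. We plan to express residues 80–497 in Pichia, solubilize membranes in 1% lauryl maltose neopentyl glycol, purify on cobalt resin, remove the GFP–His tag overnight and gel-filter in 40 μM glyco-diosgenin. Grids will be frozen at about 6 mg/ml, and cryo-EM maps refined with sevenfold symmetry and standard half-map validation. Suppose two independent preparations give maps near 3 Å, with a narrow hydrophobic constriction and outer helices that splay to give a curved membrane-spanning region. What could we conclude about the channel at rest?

Let's first check whether detergent runs short. At roughly 320 kDa per heptamer, 6 mg/ml is about 19 µM channel, against 40 µM glyco-diosgenin. That looks tight, but the buffer figure describes unbound detergent, at about twice its critical micelle concentration. Each channel carries its own belt of perhaps a few hundred molecules through concentration, so we should have enough.

Could that belt create the curvature? Overnight handling allows ample time for lipid exchange, and a mechanosensitive channel responds to its surroundings. Two preparations and matching half-maps would reproduce any detergent bias. However, these mild detergents impose no sustained bilayer tension, and we would need outer helices to move by many ångströms to turn a flat region into a strongly curved one. Smaller adjustments are plausible, but wholesale reshaping is less likely with well-ordered helices around an intact, closed pore. Sevenfold averaging could blur individual helices, but is unlikely to invent well-resolved splaying.

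Next we compare sizes. Water is about 3 Å across and a hydrated ion roughly 7 Å. A hydrophobic constriction below about 8–10 Å in diameter can dewet and block ions without sealing physically.

We can reasonably conclude that this MSL1 construct is a heptamer in a closed, resting-like state, with a hydrophobic gate and a curved membrane-spanning region that probably reflects its own architecture. Local membrane bending and flattening under tension become sensible hypotheses. A nanodisc structure would test the exact curvature in lipid, while the gating motion would need an open-state structure.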